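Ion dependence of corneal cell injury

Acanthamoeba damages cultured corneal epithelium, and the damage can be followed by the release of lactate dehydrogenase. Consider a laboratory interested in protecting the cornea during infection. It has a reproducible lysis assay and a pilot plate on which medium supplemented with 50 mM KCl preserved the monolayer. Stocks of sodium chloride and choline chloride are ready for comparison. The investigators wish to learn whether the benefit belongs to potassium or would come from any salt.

The comparison should rest on potency. Sodium and choline salts can strongly inhibit amoebic killing at 50 mM, so matching the pilot dose may push every treatment close to complete protection and conceal a severalfold preference for potassium.

Prepare twofold series of all three chlorides, spanning roughly 1.5 to 50 mM added. Prepare potassium sulfate at half these molarities to supply equal potassium without extra chloride. Add the salts just before the amoebae and read lysis early. Subtract release from amoeba-free wells containing the same salt, discard doses that are harmful alone, and express killing as a percentage of that in unsupplemented medium.

Fit killing = B + (100 − B)/(1 + (c/IC50)^h), where c is added cation, B the lower plateau, h the slope and IC50 the midpoint concentration. Selectivity is supported when the two potassium salts agree and both controls have reliably higher IC50s, judged with confidence intervals.

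Evidence for protective controls comes from a different amoeba, so only the titration will show whether they act here. Because salts reach both organisms, a corneal mechanism needs separate support, such as silencing host channels.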